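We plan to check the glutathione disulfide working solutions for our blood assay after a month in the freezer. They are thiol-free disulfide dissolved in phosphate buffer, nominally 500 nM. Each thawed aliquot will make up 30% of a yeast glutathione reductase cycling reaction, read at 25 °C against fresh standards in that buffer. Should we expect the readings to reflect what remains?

The usual fear is that reduced glutathione will inflate the result, but your solutions contain none.

The generous sample volume also catches my eye, since anything inhibitory in a sample would reach the enzyme with little dilution. That matters for blood, where N-ethylmaleimide is added and then extracted. Using dichloromethane for this loses about half the cycling rate, probably because some dissolves in the extract, whereas three five-volume octanol extractions keep about 95%.

For that to happen, the sample must carry something that the standards do not. Yours meet no blocking agent, acid or solvent, and share the standards' buffer. Expect faithful readings, with intact aliquots close to 500 nM. Assay them directly, subtract the blank slope and use the fresh calibration as planned.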